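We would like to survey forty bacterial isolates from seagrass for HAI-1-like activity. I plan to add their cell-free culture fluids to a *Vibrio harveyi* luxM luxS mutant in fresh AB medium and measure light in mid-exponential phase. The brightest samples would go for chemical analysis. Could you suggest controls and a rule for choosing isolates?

Picking the brightest wells could select AI-2 producers and miss isolates that make only HAI-1. For one such mutant under these conditions, pure HAI-1 is about a thousand times less effective at producing light than equimolar AI-2. It does, however, roughly double the light from low AI-2.

Reports from different groups disagree, so characterize your reporter first. Dilute three independent overnight cultures 1:100, and supply vehicle, 0.25 µM D-HAI-1, 0.25 µM AI-2 or both. Compare light per OD600 at the time you will use throughout the survey.

If your cells follow that pattern, try every fluid with and without 0.25 µM AI-2, alongside matched sterile medium and a D-HAI-1 control. Fluid that is dim alone but enhances AI-2 is a candidate. Fluid that is bright alone could contain AI-2, with or without HAI-1. If pure HAI-1 is bright in your cells, unsupplemented wells will serve for the first pass.

Crude fluids carry other active substances, so retest both the enhancers and the bright samples with an HAI-1-specific reporter, and send those that pass for analysis.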